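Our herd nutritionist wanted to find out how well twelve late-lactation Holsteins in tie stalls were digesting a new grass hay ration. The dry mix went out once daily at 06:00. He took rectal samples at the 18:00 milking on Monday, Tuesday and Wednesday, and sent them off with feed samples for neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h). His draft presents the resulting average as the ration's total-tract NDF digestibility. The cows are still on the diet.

Add a 06:00 collection, taken as the next feed is delivered, and average it with the preceding 18:00 sample. Run this pair on three fresh days. His present samples all come from 12 hours after feeding, when fecal uNDF240h is usually near its maximum. It is lowest from feeding until about four hours later, so the morning sample supplies the offsetting trough. If only one visit is practical, make it 14:00.

For each sample, use dry matter values to compute NDF digestibility (%) as 100 × [1 − (feed uNDF240h / fecal uNDF240h) × (fecal NDF / feed NDF)]. The pair's mean estimates daily digestibility, and its difference approximates the daily range.

The draft probably flatters the hay, because the marker rises proportionally more than fecal NDF. Three evenings simply caught the same rise three times. An excess of one to three points is plausible, but he should not subtract that as a correction.

These timings have only narrow support and are unverified against total collection. Comparing them with full-day composites from several of his cows would reveal a persistent offset.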